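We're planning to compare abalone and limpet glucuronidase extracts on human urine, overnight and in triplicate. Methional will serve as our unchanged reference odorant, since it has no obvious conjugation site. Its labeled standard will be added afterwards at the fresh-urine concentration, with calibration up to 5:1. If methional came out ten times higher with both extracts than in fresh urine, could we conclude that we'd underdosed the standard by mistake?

Best answer. You are treating something as a constant because, on paper, the treatment has no way to affect it. In a poorly characterised mixture, that is an assumption to test, since unrecognised sources can add to the supposed constant. A real change then looks like a technical error.

With Helix pomatia glucuronidase/sulfatase, urinary methional really does climb about elevenfold, and the source remains unidentified. Whether your extracts do likewise is open, but it is plausible enough that you couldn't blame pipetting. Your tenfold value would also be off the curve, and correcting other odorants against it could erase real increases.

An odorant can rise by an order of magnitude with no conjugation site, so drop methional as a reference and establish its release for each extract. Try several urines with spikes at one and eleven times the fresh concentration, then adjust toward 1:1. Include urine incubated without enzyme, each extract in buffered water, and treated urine with azide, to check for aging, reagent background and bacteria. Set the final spikes and calibration ranges from the ratios that you measure.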